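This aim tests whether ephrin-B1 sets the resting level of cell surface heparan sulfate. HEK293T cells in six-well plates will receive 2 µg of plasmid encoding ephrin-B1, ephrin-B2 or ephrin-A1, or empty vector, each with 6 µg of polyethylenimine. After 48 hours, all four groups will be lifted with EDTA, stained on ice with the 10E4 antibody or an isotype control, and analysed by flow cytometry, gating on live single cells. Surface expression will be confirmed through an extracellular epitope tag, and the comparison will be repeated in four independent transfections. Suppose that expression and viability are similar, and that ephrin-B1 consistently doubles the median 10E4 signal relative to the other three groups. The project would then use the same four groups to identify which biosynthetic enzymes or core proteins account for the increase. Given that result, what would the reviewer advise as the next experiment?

A consistent doubling across four transfections is unlikely to be noise. Similar expression and viability, with gating on live single cells, make unequal delivery, dead cells and clumps poor explanations. Lifting with EDTA preserves the core proteins, and the other two ephrins argue against a general effect of overexpressing a surface protein. The difference between groups can be accepted.

Whether it represents a rise above the resting level is less clear, because every group received polyethylenimine and DNA. These cationic complexes enter cells largely by binding heparan sulfate proteoglycans and being internalized with them. The treatment that delivers the ephrin can therefore remove heparan sulfate from the surface, and polymer that remains bound may obstruct the antibody. Empty vector gives the level after this exposure, and no group gives the level in undisturbed cells. Proteoglycans turn over within hours, so recovery by 48 hours is plausible, but the polymer can persist and recovery has not been measured.

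Suppose untouched cells would read 100 and transfection lowers that to 50. If ephrin-B1 merely speeds recycling or clearance of the complexes, its group could return to 100 while the other three stay at 50. That would be a reproducible, ephrin-specific doubling with no bearing on the resting level. A search through enzymes and core proteins in the same four groups would inherit the ambiguity, and could spend months explaining an increase in synthesis that never occurred.

The next experiment should therefore be a short repeat of the staining with two additions. One is untransfected cells, to establish where the resting level lies. The other is ephrin-B1 expressed without recent exposure to a transfection reagent, using a stable inducible line compared with and without induction. The present facts do not say which outcome to expect. If ephrin-B1 only restores the untransfected level and induction does nothing, the finding concerns the response to transfection. The search for enzymes and core proteins should wait until ephrin-B1 is shown to raise the signal above that of resting cells.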